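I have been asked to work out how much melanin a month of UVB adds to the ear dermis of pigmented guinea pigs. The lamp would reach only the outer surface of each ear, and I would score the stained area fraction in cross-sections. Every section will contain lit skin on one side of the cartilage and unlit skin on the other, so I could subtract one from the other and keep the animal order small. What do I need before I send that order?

Skin on the unlit side of an ear can change with treatment. In young female C57BL/6J mice given repeated dorsal UVB, dermal melanin rises on the exposed face and drops below unirradiated levels on the shaded face. My subtraction would count that drop as pigment gained.

Why would it drop? The cause is unknown. Pigment might move across, or a thickening ear might dilute the stained fraction. I needn't settle that, since either would spoil my reference.

The effect isn't established for guinea pigs, so I should check it in mine. That takes matched, unirradiated animals with the same hair removal and anaesthesia, and sections from both groups stained together. I will score dermis and epidermis separately on each face and compare each face with its counterpart in the controls. If shaded dermis reads lower in the irradiated animals, the subtraction inflates the increase. Before claiming a net gain, I will also compare the two-face totals between groups.

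The unirradiated guinea pigs go on the order today.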